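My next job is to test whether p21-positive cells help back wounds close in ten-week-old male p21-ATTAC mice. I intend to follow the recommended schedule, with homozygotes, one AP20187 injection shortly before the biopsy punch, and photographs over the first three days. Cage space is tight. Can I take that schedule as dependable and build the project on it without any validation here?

I have good reason to start there. A single dose before injury slows early closure in young male homozygotes, whereas heterozygotes show no significant delay, and a day 3 dose does nothing significant through day 6. But results vary from lab to lab, so I need to see it in our colony. With photographs alone, I couldn't tell whether overlapping curves meant dispensable cells or cells that never died.

That means two cohorts, both given 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before wounding. One supplies closure on days 1–3. The other supplies p21 protein staining 24 hours after injection, and it must be full-sized, since a few spare mice could easily miss a partial loss. I'll score dermis apart from epidermis, as keratinocyte counts may barely move.

If I see no depletion, I'll go through group size, drug stock, dose, injection technique and the stain before interpreting closure. I'm booking cages for both cohorts before I commit the rest of the project.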